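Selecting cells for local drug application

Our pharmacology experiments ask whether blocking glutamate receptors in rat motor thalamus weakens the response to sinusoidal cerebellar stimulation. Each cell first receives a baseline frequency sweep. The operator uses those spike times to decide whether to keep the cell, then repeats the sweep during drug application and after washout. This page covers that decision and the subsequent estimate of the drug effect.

Keep or reject cells using the larger of their ordinary and doubled-phase locking scores. Strongly driven cells often have two preferred phases half a cycle apart, which offset each other in the ordinary score.

1. Display the baseline phase histogram at each frequency, because one cell can switch between one peak and two.
2. Use its N phases θ to obtain PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. The second formula stacks opposing peaks, rescuing cells you would otherwise discard.
3. Proceed if either reaches 4.2/√N. This bar is conservative for independent spikes. For bursting cells, check it against scores from unrelated, false cycle lengths.
4. Inspect spike shapes around the cycle after subtracting a moving artifact template, since missed spikes and leftover harmonics can counterfeit two peaks.
5. Repeat both calculations under drug and after washout. Suppressing one of two balanced peaks can raise PLV1, making a partial block resemble enhancement.
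6. Compare each score with its own baseline, because their scales differ. Do not infer a lost pathway from a lost peak, as unequal opposing inputs can look single-peaked whenever locking weakens.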